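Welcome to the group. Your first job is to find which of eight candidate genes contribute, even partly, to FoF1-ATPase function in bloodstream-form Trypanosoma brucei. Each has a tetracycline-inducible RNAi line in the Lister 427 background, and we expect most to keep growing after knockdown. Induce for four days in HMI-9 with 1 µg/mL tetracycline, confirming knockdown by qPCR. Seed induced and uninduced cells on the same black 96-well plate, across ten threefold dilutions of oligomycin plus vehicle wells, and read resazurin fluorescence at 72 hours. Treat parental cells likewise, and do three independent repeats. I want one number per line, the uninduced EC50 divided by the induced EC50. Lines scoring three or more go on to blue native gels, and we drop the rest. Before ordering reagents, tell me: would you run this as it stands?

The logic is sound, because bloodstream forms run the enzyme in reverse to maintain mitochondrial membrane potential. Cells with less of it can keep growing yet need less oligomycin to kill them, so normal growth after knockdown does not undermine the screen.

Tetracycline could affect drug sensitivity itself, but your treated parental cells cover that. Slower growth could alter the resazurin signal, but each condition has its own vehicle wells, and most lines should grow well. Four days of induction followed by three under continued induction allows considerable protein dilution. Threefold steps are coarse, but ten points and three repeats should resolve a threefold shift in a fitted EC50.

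Resolving a threefold shift only helps if a real defect produces one. Nothing on your plates is a known positive, so eight low scores could mean either eight irrelevant genes or an insensitive assay. Because dropped lines never reach a gel, we would not find out which. A viable knockdown of an established subunit, such as OSCP, would show what a true hit looks like.

I could not predict its score from the design. The few measurements made in bloodstream forms suggest that even strong subunit knockdowns become only about twice as sensitive to oligomycin, so your rule would reject them. They become at least ten times as sensitive to carboxyatractyloside, which blocks the carrier that supplies the enzyme with ATP. Why the difference is so large remains unproven, and weaker knockdowns may give smaller shifts.

I would therefore change the drug before ordering. Run the same plates with carboxyatractyloside, first using the known knockdown and parental cells to confirm the separation and set the top dose, which will probably be millimolar. Report the same ratio and advance lines that consistently exceed the parental scatter. Blot those hits for the carrier alongside the native gels, since a defect in ATP supply could also score.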